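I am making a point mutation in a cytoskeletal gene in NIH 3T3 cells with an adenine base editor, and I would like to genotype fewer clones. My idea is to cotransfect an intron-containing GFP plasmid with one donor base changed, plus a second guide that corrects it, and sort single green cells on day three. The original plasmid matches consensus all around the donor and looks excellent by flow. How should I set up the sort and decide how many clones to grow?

First add a second hit to your reporter, so that unedited cells are actually dark. A lone donor substitution between consensus flanks generally leaves a substantial share of cells green, probably because U1 still binds and each cell holds many plasmids. Sorting on your present design would largely select for transfection, and you would overestimate how many clones were edited.

1. Map the last exon base, the donor pair and intron positions +3 to +6. Retain the editable A at +1, then alter either +2 or one flank. Redesign the reporter guide to match. Correction of +1 will leave just one defect, which should be tolerated even if the donor remains noncanonical.

2. Make a few versions, each with a partner plasmid representing its corrected form. Put them into your 3T3 cells with a transfection marker and no editor, running the original in parallel. Proceed only with a version indistinguishable from background whose partner is clearly green. Evidence for these rules is limited to one intron and two cell lines, so this pilot is essential.

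3. Check that the guide with plain nickase or nuclease does not turn it on.

4. Introduce the editor. With gates unchanged, divide the green percentage by the percentage obtained from the corrected partner to get your editing signal. Note brightness as well, since the percentage can hit a ceiling.

5. Sequence reporter recovered from edited cells. Clone and test any products with extra edits, because damage to the neighboring GFP exon could make you discard cells with active editor.

6. Set the sort gate above the no-editor sample, collect a green pool, and sequence your genomic target. Reporter editing does not tell you the editing rate there.

For a first estimate, divide the number of clones you need by the expected fraction with your desired genotype and by single-cell survival. Allow extra, because pooled sequencing counts alleles and you may need every copy edited.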